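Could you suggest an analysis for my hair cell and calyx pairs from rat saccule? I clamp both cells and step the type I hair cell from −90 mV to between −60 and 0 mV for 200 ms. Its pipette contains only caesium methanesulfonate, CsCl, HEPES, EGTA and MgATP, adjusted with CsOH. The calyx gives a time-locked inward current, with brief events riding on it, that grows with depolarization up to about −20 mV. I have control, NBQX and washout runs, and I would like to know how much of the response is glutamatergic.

You can use ordinary drug subtraction. Paired recordings can show false transmission when a K+-filled presynaptic pipette loses its seal and positive commands drive K+ onto the calyx. Your hair cell solution contains no potassium, so that cannot happen here.

Apply your normal criteria for stable holding current and series resistance. Subtract the prestimulus baseline from each calyx sweep, then average by voltage and condition. Integrate over a fixed window that covers the step and the decay afterwards. The fraction carried by AMPA/kainate receptors is (Qcontrol − QNBQX)/Qcontrol, where Q is the evoked charge. Calculate it only at voltages that give a clear control response.

Use the washout to distinguish block from rundown, and check that the brief events disappear in the drug and return afterwards. Then plot NBQX-sensitive charge against hair cell voltage, corrected for series resistance and junction potential, treating each pair as one replicate.

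Report the fraction as applying to your caesium solution, since it suppresses the hair cell's normal potassium efflux.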